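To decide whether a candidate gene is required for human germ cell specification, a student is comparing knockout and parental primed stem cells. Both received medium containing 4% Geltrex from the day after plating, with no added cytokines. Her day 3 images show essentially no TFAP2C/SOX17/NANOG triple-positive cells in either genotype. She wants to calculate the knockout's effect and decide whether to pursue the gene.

The effect is the knockout's positive fraction divided by the parental fraction, so it is meaningful only if parental cells specify. Specification depends on when matrix arrives. Waiting a day yields epiblast-like or amniotic cysts without germ cell-like cells, leaving zero divided by zero. Early matrix yields amnion-like and germ cell-like cells together.

She should therefore repeat both genotypes, adding 4% Geltrex with 10 µM Y-27632 about 2 hours after seeding. She should withdraw the inhibitor at 24 hours, renew the matrix daily, and calculate the ratio on day 3.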